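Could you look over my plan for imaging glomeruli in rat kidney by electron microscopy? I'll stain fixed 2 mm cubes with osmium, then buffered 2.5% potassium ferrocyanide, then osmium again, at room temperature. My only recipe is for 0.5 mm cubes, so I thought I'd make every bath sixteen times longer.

Time the ferrocyanide independently. In brain, it leaches osmium from the outside in and can eventually destroy the block, yet 90 minutes can stain unevenly where 17–22 hours plus further osmium works well. How much kidney loses is unknown, so test it.

Fully process spare 2 mm cubes, changing only that bath: 1.5, 6, 12, 18 or 24 hours. Compare rims and centers by electron microscopy. For faint centers, verify osmium penetration and go longer. For pale or damaged rims, check the second osmium and go shorter. Use a duration that serves both, or switch protocols.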